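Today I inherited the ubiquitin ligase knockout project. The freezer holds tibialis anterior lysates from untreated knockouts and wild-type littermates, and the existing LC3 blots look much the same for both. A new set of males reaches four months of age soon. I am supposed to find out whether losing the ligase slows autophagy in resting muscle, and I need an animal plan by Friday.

Repeating those blots will not answer this, because slower formation and slower clearance could leave LC3-II unchanged. I need to see how much builds up when colchicine restricts turnover.

The decision that matters most is whether fed mice will give me a signal. They usually do, but reports are mixed and the cause is unknown, so I will check our colony before committing the knockouts.

1. I will pilot fed wild types with 0.4 mg/kg colchicine or vehicle, injected intraperitoneally at 0 and 24 hours, and take the tibialis anterior at 48 hours. I want an unmistakable LC3-II increase. The variance will set my group sizes, since five per group would catch only a large effect.

2. If that works, each genotype gets fed vehicle and fed colchicine groups on the same schedule. That is enough for a basal question.

3. If it fails, or we decide to ask about induction, I will add matching groups fasted during treatment. I will not increase colchicine, because 0.6 mg/kg can kill mice.

4. Any fast needs explicit approval. Two days without food can take about a fifth of body weight and reach humane endpoints, and frail animals may not cope. I will leave water available, monitor closely, and pilot the shortest duration that yields accumulation.

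5. I will blot the genotypes side by side, at about 100 µg per lane, and normalize LC3-II to a loading control.

6. Within each diet, I will calculate each genotype's flux as its colchicine mean minus its vehicle mean, then test the genotype-by-colchicine interaction.

7. I will back up any difference with vesicle counts by electron microscopy and check transcription with LC3 mRNA. I cannot lean on p62 alone, as fasting can raise it.

Should fed wild types stay flat, my report will call basal flux unresolved, and any fasted difference will count only as induced flux. Myotubes given 200 nM bafilomycin A1 for 3.5 hours would offer another route to the basal question.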